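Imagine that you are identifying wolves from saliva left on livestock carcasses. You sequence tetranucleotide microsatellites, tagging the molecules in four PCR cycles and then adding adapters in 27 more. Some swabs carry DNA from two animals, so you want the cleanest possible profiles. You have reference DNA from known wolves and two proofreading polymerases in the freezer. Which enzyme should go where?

Most people would put the highest-fidelity enzyme in the longer PCR. But fidelity describes substitutions, and repeats suffer from slippage, which produces stutter. Even proofreaders with DNA-binding domains can differ twofold. The tagging enzyme can matter most, even in raw reads, and consensus preserves the gap because early slips take over tag families. So fix the adapter enzyme and tag one wolf's DNA with each candidate, starting with Phusion Hot Start II. At each locus, divide reads one repeat short by all assigned reads, before and after consensus. Evidence across panels is thin, so let those fractions decide.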